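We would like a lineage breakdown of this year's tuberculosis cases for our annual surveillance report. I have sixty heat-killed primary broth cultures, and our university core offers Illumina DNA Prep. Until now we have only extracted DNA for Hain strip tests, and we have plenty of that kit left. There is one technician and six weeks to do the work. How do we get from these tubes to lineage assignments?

Lineage calls depend on usable libraries, and your GenoLyse kit can probably provide them. Its denaturing chemistry sounds incompatible with tagmentation, yet ethanol precipitation followed by AMPure XP at a 1:1 ratio can give CTAB-like sequencing results without the day-long extraction. This is only lightly validated, so send a small batch first, including your thinnest cultures. Check for a mycobacterial PCR product near 600 bp, and confirm library quality, mapping and depth before assigning lineages. Retest if you change reagents, because even high-yield extracts made with Xpert buffer fail.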